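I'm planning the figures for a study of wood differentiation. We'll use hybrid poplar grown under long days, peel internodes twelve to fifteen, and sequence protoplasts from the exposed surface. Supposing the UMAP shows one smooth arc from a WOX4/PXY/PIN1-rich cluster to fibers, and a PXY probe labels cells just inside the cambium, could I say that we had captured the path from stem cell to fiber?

The start of your arc would get its name entirely from a handful of genes. Such genes are seldom confined to one lineage, and whatever else expresses them acquires the same name. Fly geneticists have a tool for targeting GABA-releasing neurons that also hits insulin-producing cells, so growth effects can be pinned on the wrong neurons.

In poplar, ray parenchyma shares your three genes, and peeling leaves few initials to outrank it. Ray and axial precursors also resemble each other midway, so a smooth arc can conceal two lineages. You might be joining two endpoints and reading the ray portion backward.

So no, that cluster could be differentiating rays, and your probe can't exclude them, because rays run just where you expect signal. This hasn't appeared consistently across labs, so test it in your hybrid. Laser-capture rays, vessels and fibers from 16-micrometer cryosections, about 1.6 square millimeters for each of three replicates per type. Assign clusters where transcriptome-wide correlation and shared enriched genes agree, and look for photosynthesis genes as further evidence of rays. Settle those identities before giving the arc a direction.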